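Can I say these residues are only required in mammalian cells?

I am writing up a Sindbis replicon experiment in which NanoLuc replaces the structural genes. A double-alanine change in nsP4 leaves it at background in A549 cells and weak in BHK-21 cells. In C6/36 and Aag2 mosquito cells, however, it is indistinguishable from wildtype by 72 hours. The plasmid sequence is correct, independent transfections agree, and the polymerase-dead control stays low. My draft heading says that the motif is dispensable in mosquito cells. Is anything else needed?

That heading could present a requirement shared by both hosts as a mammalian one. You have verified the plasmid, but the light comes from whatever RNA multiplied afterward. Polymerase errors can restore wildtype, which may take over in one host's cells within 48 to 72 hours while another's retain the mutant. No spread is needed. The same selection can happen in every transfection, and a dead polymerase cannot expose it.

Sequence the RNA from the mosquito cells before keeping that claim.

1. Run a time course with matched RNA and NanoLuc samples at 4, 12, 24, 48 and 72 hours, holding back some input RNA. Keep the late points, as day one can still look mutant.
2. Eliminate template DNA and perform RT-PCR over the motif, with a minus-RT control. Sequence the input, both mosquito lines and the weakly positive BHK-21 samples.
3. Examine every mutated position in the raw traces, since a consensus can conceal mixed or partly reverted genomes. The wildtype fraction is its peak height divided by all peak heights at that position. Detection becomes unreliable below about 10 to 20 percent.
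4. Verify that these samples hold substantially more replicon RNA than the dead control. If they do not, lingering input may obscure revertants, so turn to later times or the negative strand.

Should wildtype increase over time, your finding is reversion, and the substitutions carry a cost in mosquito cells too. Those NanoLuc values cannot stand for mutant fitness. Confirm with a newly isolated, verified clone, because contamination too slight for plasmid sequencing to show can produce the same outcome. Suspect it especially if several bases must change.

Should the mutation remain, sequence overlapping fragments of the whole replicon for second-site changes. Your heading needs both stable sequence and early kinetics like wildtype. Also compare wildtype amplification across the four lines, because a general defect may vanish below detection in the least supportive one.

The evidence for this kind of takeover is narrow and does not establish its frequency or why hosts differ. Your traces will show whether it applies here.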